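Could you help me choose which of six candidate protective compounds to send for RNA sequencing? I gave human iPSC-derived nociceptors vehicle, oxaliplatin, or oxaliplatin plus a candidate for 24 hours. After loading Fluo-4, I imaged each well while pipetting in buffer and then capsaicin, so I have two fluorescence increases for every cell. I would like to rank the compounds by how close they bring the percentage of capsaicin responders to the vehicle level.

Settle the responder calls before ranking. Oxaliplatin can make neurons react to pipetting, which inflates a buffer-derived cutoff and hides capsaicin responders. A useless compound could then look protective.

Pool your vehicle wells' buffer responses and fix one ceiling, C, above their noise but below clear capsaicin responses. In each well, count capsaicin increases exceeding min(buffer mean + 3 SD, C). Separately, count buffer increases exceeding C, since mechanical responders can pad the capsaicin total. Sequence compounds whose ranking holds among buffer-negative cells and across plausible values of C.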